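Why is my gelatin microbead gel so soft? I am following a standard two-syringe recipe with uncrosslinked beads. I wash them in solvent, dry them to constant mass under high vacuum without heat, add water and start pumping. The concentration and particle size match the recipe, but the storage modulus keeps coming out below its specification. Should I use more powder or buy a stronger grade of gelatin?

Before changing either, let the beads sit in the water for 60 minutes and then mix. High vacuum can make this powder slow to wet even though it was never warmed. Beads stick together under shear only after hydrating, so many of your strokes are probably wasted. Extra powder would leave that delay unaddressed.

Prepare three samples with the wait and three without. Keep bead size, cycle count and trapped air the same, because each strongly changes stiffness. If the rested ones recover, hydration was the limit, and you should keep the wait for this batch.

To make powder you can use instantly, change the drying. Leave the washed beads in a thin layer with ventilation for 24 hours at ordinary pressure, 25 °C and around 25% relative humidity. Verify a steady mass and close the container without any vacuum finish. Weight won't reveal wettability, so also look for a 20 µL drop soaking in within about a second.

This advice rests on one porcine gelatin, so let the resting check decide for yours.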